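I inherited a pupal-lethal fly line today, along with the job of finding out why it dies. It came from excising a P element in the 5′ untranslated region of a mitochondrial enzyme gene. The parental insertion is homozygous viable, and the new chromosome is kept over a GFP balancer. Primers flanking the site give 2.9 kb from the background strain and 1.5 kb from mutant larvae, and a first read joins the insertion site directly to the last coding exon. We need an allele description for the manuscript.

How much sequencing does this need? The excision lines that call for a wide search are those with a phenotype and nothing at the insertion site to account for it. Such a line can carry a change of a few bases 1–2 kb away, so I would read the whole gene and its flanks against the parent before blaming a background mutation. I would do the same before adopting a clean-looking line as a control.

My line, however, has lost about 1.4 kb, running from the untranslated leader into the last coding exon. That removes the start codon and all the earlier coding exons. I already have a lesion that should abolish the enzyme, and a small indel farther along would not change that reading. Ordinary breakpoint sequencing and rescue will do.

First, I will collect nonfluorescent larvae and make fresh DNA, so that the balancer contributes no template.

Second, I will repeat the PCR and sequence the junction on both strands. Aligning it with the parental sequence will give me the exact endpoints and reveal any filler bases or leftover element.

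Third, I will check the annotation to see which codons are missing and whether the deletion touches a nested or overlapping gene.

Fourth, I will cross the line to a deficiency spanning the locus and count adults without a balancer. I expect that class to be missing if the deletion is responsible.

Finally, I will introduce a wild-type transgene and see whether homozygotes reach adulthood. If they do not, I will try the rescue over the deficiency, where an unrelated recessive lethal would be heterozygous.

Provided the crosses agree, I will describe this as a deletion allele and report its coordinates and the rescue. I see no reason to order primers across the flanks.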